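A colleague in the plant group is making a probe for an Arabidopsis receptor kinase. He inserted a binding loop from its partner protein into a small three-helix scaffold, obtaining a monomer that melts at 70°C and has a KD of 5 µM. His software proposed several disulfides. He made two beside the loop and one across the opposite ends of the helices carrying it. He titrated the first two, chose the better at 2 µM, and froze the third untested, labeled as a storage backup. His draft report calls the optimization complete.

The report should wait until he has measured the protein in the freezer. He has assumed that a remote bond cannot help an already folded scaffold, and that assumption may have cost him his best probe.

Binding depends on the fraction f of molecules presenting the loop correctly, approximately as apparent KD = intrinsic KD / f. Neither a 70°C melt nor a monomer peak measures that fraction. Stiff helices can act as levers, so closing their far ends may correct the loop's placement. This can yield upward of tenfold in affinity and outdo bonds next to the loop. The explanation is unproven and the evidence sparse, but checking takes little work.

I recommend that he finish in this order.

1. He should mutate the natural partner at the receptor contacts his probe lacks. That mutant's KD is a realistic goal, and a parent already near it would promise less improvement.
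2. He should confirm that the search covered the whole scaffold, using interhelical Cβ distances of about 3.5–4.5 Å and χ3 near ±90°, while protecting contact residues and those supporting the loop.
3. He should complete the panel. The backup supplies the scaffold-only, far-end pair. He also needs a junction pair and a pair anchoring the loop to the third helix, and should make whichever is missing.
4. He should check all samples by size exclusion and nonreducing gel to rule out disulfide-linked dimers.
5. He should assay every variant with the parent in one session, scouting from 5 nM to 50 µM. Each then needs a twofold series around its own estimated KD and ample dissociation time. Reusing a micromolar series could saturate a much better binder at every point.
6. He should pick by affinity and off-rate, whatever the order of melting temperatures, and compare the winner with his goal. Ideally, he would then determine its structure bound to the receptor.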